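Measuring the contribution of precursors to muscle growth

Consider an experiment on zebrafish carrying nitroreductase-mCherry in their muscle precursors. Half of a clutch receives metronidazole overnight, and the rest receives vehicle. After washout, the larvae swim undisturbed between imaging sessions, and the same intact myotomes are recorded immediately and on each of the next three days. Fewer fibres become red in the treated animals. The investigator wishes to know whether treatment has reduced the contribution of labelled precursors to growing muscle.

Such data arise as precursors fuse with growing fibres or form new ones, bringing their mCherry with them. When ablation is followed by wounding, fibres can also redden briefly without fusion, probably because injury admits mCherry released by dying cells. Here the myotomes are intact, so that route is absent and the ordinary reading holds. Count the fibres that have become red since the first image, and compare counts per larva between groups. The lower count after treatment indicates a reduced contribution from labelled precursors to growth.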